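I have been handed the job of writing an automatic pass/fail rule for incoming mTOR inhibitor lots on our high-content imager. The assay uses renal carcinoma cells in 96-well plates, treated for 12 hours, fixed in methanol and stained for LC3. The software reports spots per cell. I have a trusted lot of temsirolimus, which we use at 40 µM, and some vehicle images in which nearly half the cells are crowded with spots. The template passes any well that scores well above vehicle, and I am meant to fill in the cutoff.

Before I choose a cutoff, I need to know which side of vehicle it belongs on. Those crowded control cells suggest high basal flux, even in complete medium. The imager counts what is present at fixation, which is roughly the formation rate divided by the clearance rate constant. If active drug speeds clearance more than formation, spots will disappear and the template will reject good lots. The evidence comes from one line at a high dose, so I will not simply reverse the rule.

First, I will run the trusted lot at our exact dose and time, fixing the medium and a subconfluent seeding density. This determines the direction.

Second, each plate will carry vehicle, reference and test lot, all with and without 40 µM chloroquine. A decrease caused by lysosomal clearance should be prevented by chloroquine. I will track cell counts and viability, since cell loss can also lower the signal and the combination can be lethal by 18 hours.

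Third, the software will score at least 200 cells per condition and report the percentage with more than 20 puncta.

Fourth, I will blot parallel cultures for LC3-II over actin and phospho-S6 over total S6. I will read phosphorylation without chloroquine, which can partly restore it. To check for increased formation, I will compare LC3-II in the combination against chloroquine alone, because the punctate percentage saturates.

Fifth, I will derive limits from treated-to-vehicle ratios in at least three independent reference runs, as there is no universal size of decrease.

If the reference lowers LC3, a lot passes when puncta and LC3-II both fall below vehicle and within range, chloroquine prevents the fall, and phospho-S6 is lost. Unchanged or higher LC3 means quarantine and retesting. A failed reference, or no accumulation with chloroquine alone, voids the plate. Any potency claim will need a separate dilution series with a phosphorylation readout.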